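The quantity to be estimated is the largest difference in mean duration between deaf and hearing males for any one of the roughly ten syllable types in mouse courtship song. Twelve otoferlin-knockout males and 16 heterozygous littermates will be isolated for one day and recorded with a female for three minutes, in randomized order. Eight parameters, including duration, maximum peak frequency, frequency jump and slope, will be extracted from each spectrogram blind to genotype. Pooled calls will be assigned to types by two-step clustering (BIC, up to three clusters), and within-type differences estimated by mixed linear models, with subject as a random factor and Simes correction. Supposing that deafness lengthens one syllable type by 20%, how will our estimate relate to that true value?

Consider what happens to one lengthened syllable. It is recorded and its duration is extracted, and the extra 20% should survive both steps. It then enters a clustering that allows at most three groups for roughly ten types, so it will almost certainly share a cluster with several unaffected types. The mixed model estimates the difference for that whole mixture.

The dilution is large. If the affected type supplies a tenth of all calls and its cluster holds a third, it makes up about 30% of that cluster. With similar baseline durations, a 20% increase becomes roughly 6%, and a rarer type might give only 2 or 3%. You would recover nearly 20% only if that type had a cluster almost to itself.

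Duration also helps determine where each call goes. Lengthened calls near a boundary can move into a longer-duration cluster, leaving the unaffected calls behind and possibly lowering the mean of the cluster they join. This matters less if frequency jumps dominate the separation, but otherwise tends to erase more of the difference. Any genotype difference in how often the types are used could also shift a cluster's mean without any syllable changing length.

Finally, picking the largest of three noisy differences adds some upward bias, but that does not restore the lost signal. The subject random effect and Simes correction address dependence and multiple testing, and neither can separate the merged types.

Your estimate will most likely fall well below the true 20%, at roughly 5 to 7% for a type of average abundance, and could easily be lost in the variation among 12 and 16 males. A null result would therefore not exclude the effect. Classify calls into the roughly ten types using contour shape and frequency jumps, blind to genotype and leaving duration out, then compare durations within each type and analyze type usage separately.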